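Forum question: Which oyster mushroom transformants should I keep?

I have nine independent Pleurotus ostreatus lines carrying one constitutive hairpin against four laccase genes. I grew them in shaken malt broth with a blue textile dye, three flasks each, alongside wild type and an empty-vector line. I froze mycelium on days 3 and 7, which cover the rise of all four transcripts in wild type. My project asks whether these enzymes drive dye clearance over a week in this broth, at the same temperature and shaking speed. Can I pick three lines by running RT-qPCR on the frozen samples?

Best answer: Yes, use what is in your freezer.

A flask screen causes trouble when the trait will be scored somewhere else, such as inside a plant. Related genes are regulated differently in different surroundings, so a target that is well silenced in broth can escape there or even exceed the wild-type level, despite a constitutive hairpin. You will score dye clearance in the very broth and conditions that supplied your mycelium. Your samples already show the knockdown that matters, and growing the lines on straw or wood would add nothing to this choice.

Proceed in the ordinary way.

1. Extract RNA from each flask's sample, treat it with DNase and make cDNA.
2. Assay the four targets separately, along with any untargeted laccases. Place primers outside the hairpin fragments so that you do not count the construct's own RNA.
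3. For each sample, calculate ΔCq as the target Cq minus the mean Cq of your stable reference genes.
4. Subtract the mean wild-type ΔCq for the same day to get ΔΔCq. If amplification efficiencies are near 100%, relative expression is 2^(−ΔΔCq). Check that the empty-vector line resembles wild type.
5. Keep three normally growing lines with strong knockdown of each gene on both days. Read the genes individually, because an average can conceal one that has gone up, and pay particular attention to the abundant transcripts.
6. If one target stays high in all nine lines, rebuild the hairpin or leave that gene out of your conclusion.

When you run the clearance experiment, measure the transcripts again and assay total laccase activity, which may fall much less than the RNA does. Record biomass too, since less mycelium can mean less dye removed. Attribute slower clearance to the silenced genes only if your independent lines agree.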